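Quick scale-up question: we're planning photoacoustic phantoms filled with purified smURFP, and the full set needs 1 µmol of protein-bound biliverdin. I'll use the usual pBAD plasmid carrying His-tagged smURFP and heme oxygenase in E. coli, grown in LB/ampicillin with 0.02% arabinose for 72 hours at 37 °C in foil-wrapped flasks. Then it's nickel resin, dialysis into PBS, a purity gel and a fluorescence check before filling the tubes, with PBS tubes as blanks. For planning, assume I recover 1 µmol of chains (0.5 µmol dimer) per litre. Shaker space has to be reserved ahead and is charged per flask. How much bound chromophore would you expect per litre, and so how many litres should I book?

One micromole of chains per litre counts protein, while the phantoms need pigment. Each chain has an attachment cysteine, so the formal ceiling is 1 µmol of biliverdin per litre. I wouldn't count on filling both sites in a dimer, though, and one per dimer gives 0.5 µmol. That suggests two litres, provided the cells make enough biliverdin.

The usual plasmid and recipe serve to produce fluorescent colonies and protein for spectroscopy. Those uses tolerate a large unfilled fraction because empty protein is simply dark. Here that fraction sets the culture volume. Every biliverdin costs the cell a heme, and coexpressing the oxygenase doesn't ensure that heme synthesis in plain LB keeps pace with an overexpressed protein. Seventy-two hours allows time for attachment and foil limits photodamage, but neither supplies precursor. I would therefore expect less than 0.5 µmol per litre, possibly several times less. For illustration, filling a tenth of the chains would mean ten litres.

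The planned checks would miss this shortfall. Nickel captures empty and loaded protein alike, both run at essentially the same position on the gel, and a poorly loaded preparation can still fluoresce convincingly. PBS blanks say nothing about occupancy either.

Extra flasks would be an expensive way to obtain a pigment that can be bought. Since smURFP attaches biliverdin without a lyase, empty protein can be loaded after lysis. Free biliverdin would contribute its own photoacoustic signal, but adding it before the nickel step lets the existing washes and dialysis remove the excess. After loading, about 0.5 µmol per litre becomes a reasonable planning figure, although still an estimate.

I would book three litres and incubate the cleared lysate overnight in the dark with a severalfold excess of biliverdin over chains, aiming for roughly 1.5 µmol bound. Before filling tubes, quantify the pigment by its far-red absorbance against total protein. If there is at least 1 µmol, fill them; if low occupancy leaves it short, repeat the loading and cleanup before growing more.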